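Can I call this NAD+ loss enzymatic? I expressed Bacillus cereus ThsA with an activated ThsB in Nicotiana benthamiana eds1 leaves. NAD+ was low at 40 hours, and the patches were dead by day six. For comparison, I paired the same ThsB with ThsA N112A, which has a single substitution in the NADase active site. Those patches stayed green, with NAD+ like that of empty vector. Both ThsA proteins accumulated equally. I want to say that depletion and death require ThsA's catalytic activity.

Most people would compare the two pairings directly and take the mutant as the negative control, and here that is correct.

That reading becomes unsafe when the control is mutated in the signal-binding pocket of the SLOG domain. This domain appears to restrain the NADase as well as sense the signal, so a pocket substitution such as R371A can switch the enzyme on and kill leaf tissue without any ThsB. Such a mutant has to be compared with unstimulated wild type in the same host before anyone relies on it.

Your substitution is in the catalytic site, and your SLOG domain is intact. N112A disables NAD+ cleavage itself, so the concern about releasing a working enzyme does not arise. Equal accumulation shows that the green patches are not explained by missing protein. Their normal NAD+ also shows that your dose of ThsB is not draining the pool by itself.

Plot both pairings against empty vector, include the blot, and state that depletion and death require catalytically active ThsA.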